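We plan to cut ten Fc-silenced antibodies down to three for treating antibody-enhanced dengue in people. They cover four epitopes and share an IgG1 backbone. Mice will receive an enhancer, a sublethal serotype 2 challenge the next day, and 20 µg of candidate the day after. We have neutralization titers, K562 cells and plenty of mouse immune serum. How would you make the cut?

Start with the enhancer, because it represents something your drug must overcome in patients. When a test pits candidates against a substitute opponent, it can select for beating the substitute.

Your antibodies probably work partly by outcompeting the enhancing ones, and mice and people make different repertoires. Candidates that fail against mouse serum can protect against human serum, so your stock could cost you a useful drug. The evidence is thin, and human serum may simply be easier, but I would base elimination on it.

Get convalescent sera from at least two donors with primary infections other than serotype 2. Find each serum's peak enhancing dilution on K562 cells, incubate it with virus, and then add candidate. Divide infection with candidate by infection with serum alone. Across epitopes, this ratio tracks protection against that serum better than neutralization or avidity does. Below about 0.5 at 1,000 ng/mL is promising, though no antibody should go on that number alone.

Pilot each serum's dose in mice, test all ten beside nonbinding and known protective controls, and make your cut on survival in those human-serum groups.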